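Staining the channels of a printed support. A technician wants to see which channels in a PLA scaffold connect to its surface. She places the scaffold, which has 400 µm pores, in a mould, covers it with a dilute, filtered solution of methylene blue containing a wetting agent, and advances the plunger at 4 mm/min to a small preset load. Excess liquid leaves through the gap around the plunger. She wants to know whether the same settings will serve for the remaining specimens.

The choice of speed depends on whether the fluid changes as liquid escapes. When a concentrated ceramic slurry is pressed in a draining mould, a stroke of 1–5 mm/min gives poor infiltration. The probable cause is that water leaves while the solids stay behind and form a stiff paste. Such slurries are therefore pressed at about 100–200 mm/min.

The technician's dye, however, is dissolved. Whatever passes the plunger carries dye and water together, and there are no suspended solids to pack into a cake. The remaining solution is just as fluid at the end of the stroke as at the start, so her ordinary setting is appropriate.

She should use enough solution to keep each specimen submerged, tap out bubbles, and press at 4 mm/min to a load below the yield point found on a spare. She can then blot and section the specimen and look for dye along the channels. Any unstained region should be examined for the usual causes, such as trapped air or a channel closed during printing.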